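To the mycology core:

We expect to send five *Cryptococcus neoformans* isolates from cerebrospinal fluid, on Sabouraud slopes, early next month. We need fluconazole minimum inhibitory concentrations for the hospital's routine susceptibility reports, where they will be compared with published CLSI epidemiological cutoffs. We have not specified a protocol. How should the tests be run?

Thank you for the notice.

A laboratory test that lacks a host signal can understate a drug's effect, and fluconazole is a case in point, since this yeast is more sensitive to it in 5% CO2. In discovery work, relying on air alone can even cause an active membrane-directed compound to be written off.

The danger arises when the number is taken as the limit of what a compound can do. Your numbers will be compared with cutoffs established under standard conditions, and that comparison holds only if we use those conditions too.

We will therefore perform ordinary CLSI broth microdilution in RPMI 1640 with 165 mM MOPS at pH 7, at 35°C in ambient air. We will include the usual quality control strains, read at 72 hours with the standard azole endpoint, and report those values.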